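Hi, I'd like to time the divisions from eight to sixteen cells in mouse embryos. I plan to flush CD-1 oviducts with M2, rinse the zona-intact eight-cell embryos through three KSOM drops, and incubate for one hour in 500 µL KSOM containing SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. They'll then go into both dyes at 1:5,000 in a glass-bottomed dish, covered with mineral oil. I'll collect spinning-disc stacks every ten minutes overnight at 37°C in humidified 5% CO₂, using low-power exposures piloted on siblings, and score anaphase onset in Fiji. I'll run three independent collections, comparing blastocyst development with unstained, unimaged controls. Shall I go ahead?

What you will actually score is one mass of labelled chromatin becoming two, so I first wonder whether anything could imitate or conceal that. Polar bodies and overlapping nuclei could confuse a projection, but full stacks and cortical outlines should let you assign chromosomes to individual blastomeres. Some bleed-through between the dyes is possible, yet cortical actin looks quite unlike separating chromosomes. Because you score movement, moderate changes in brightness should not shift the timing.

Losing the signal altogether would matter more. Mineral oil can take up hydrophobic compounds, and embryos can pump out dyes. However, these small probes should cross the zona, you load at a higher concentration, and both remain in the imaging medium. Serious fading would also be obvious in the images, so I see no reason to add an efflux inhibitor or abandon the oil that prevents evaporation.

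My more serious concern is that labelling could alter the divisions. DNA-binding probes combined with light can delay mitosis, and the actin probe can stabilise filaments just as the embryos compact. Against that, your maintenance concentrations are low, and you are using a spinning disc with exposures piloted on siblings. The unstained, unimaged controls test the combined burden of dye and light. Normal blastocyst development would not exclude a small delay, but it would argue against substantial harm.

Finally, ten-minute sampling places each anaphase onset within one frame interval. That suits divisions spread over hours, although sisters dividing within the same interval will appear tied. Mitosis lasts several frames, and the daughter nuclei persist, so entire divisions are unlikely to be missed. The KSOM rinses remove the M2, and the gas and temperature suit overnight culture.

I would go ahead as planned. I am fairly confident that the risk of misleading timings is low at the roughly ten-minute resolution you have chosen.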